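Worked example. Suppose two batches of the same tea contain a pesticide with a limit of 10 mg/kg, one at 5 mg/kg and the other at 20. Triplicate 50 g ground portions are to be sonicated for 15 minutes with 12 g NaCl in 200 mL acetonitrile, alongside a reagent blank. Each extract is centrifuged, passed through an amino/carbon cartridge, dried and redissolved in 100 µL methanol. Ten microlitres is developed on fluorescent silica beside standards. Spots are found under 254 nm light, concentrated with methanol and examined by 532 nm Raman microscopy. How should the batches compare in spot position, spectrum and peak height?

Start with the amounts. A 50 g portion contains 250 µg of pesticide at 5 mg/kg and 1,000 µg at 20 mg/kg. One tenth of the final extract goes on the plate, giving 25 and 100 µg before recovery losses. These are substantial loads for TLC.

Could compounds from the tea mimic or mask them? The cartridge removes much of the pigment and polyphenol, although some material, notably caffeine, will survive and may give its own dark spot under UV. To spoil the comparison, it would have to migrate with the pesticide and then either reproduce its Raman fingerprint or overwhelm the signal from tens of micrograms. That is much less likely here than in trace analysis. Both batches are also the same tea, so their background should be similar and would not create a difference between them.

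Migration and Raman band positions depend on the compound's identity, whereas peak height depends on how much lies under the laser. The fourfold difference in loading should comfortably exceed the scatter among triplicates, although spot size and packing keep the response from being exactly proportional.

Both batches should therefore give a spot level with the standard and the same characteristic Raman bands, absent from the reagent blank. The 20 mg/kg batch should give clearly taller peaks, roughly four times as high if the response remains linear.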